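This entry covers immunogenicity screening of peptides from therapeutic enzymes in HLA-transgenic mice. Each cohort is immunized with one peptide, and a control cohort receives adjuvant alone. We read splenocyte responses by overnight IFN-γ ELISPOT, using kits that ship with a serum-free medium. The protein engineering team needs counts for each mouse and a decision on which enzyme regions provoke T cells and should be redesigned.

1. Make base RPMI the starting medium. Add 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. Leave out serum, albumin and serum substitutes, including when resuspending cells and diluting peptides. Splenocytes manage without them for a 24-hour assay, whereas the kit's bottle may contain stimulating proteins.

2. Start at 400,000 cells per well and 20 µg/mL peptide. Freeze the surplus from each mouse so that a retest needs no new animals.

3. Compare media before accepting the kit's bottle, and whenever a cohort has high blanks. This is the step that matters most. Divide each mouse's cells between kit medium and base RPMI, with blank, irrelevant-peptide and matching-peptide wells in both. Cover every cohort, because a single immunogen may prime a reaction to the medium, sometimes in only a few mice. Neither clean adjuvant controls nor a serum-free inoculum excludes this.

4. Run both media again when working from frozen stocks. Otherwise, an effect of thawing could pass for an effect of the medium.

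5. Record the blank count and the matching-peptide count minus the blank for each mouse in each medium. Subtraction alone is unsafe, since cells that respond to both stimuli get subtracted too, and an immunogenic region could be missed.

6. Act on the pattern. When blanks are high only in kit medium and the net response survives in RPMI, record medium-dependent background and score all cohorts in RPMI. When both signals fall away, examine viability and a positive control. When blanks are high in both, activation in the mouse is more credible but still unconfirmed. Without the comparison, report counts only.

7. Validate any longer culture or other cell type separately, as protein-free RPMI may not sustain it. Evidence for the artifact is sparse, no responsible ingredient is known, and some immunogens work well in kit medium, so let step 3 decide.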